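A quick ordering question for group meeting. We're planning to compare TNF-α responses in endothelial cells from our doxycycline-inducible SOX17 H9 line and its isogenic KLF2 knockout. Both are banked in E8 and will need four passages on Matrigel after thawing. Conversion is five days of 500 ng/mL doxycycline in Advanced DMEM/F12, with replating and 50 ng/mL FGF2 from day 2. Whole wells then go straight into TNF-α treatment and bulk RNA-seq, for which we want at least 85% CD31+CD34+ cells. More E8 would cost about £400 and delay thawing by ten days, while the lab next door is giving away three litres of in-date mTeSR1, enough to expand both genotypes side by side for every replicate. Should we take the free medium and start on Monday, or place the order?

The free medium should grow your cells perfectly well, since mTeSR1 on Matrigel is routine for H9, it is in date, and you have enough for everything. Expanding the genotypes side by side also avoids confounding medium with genotype. I doubt direct carryover matters much either, after five days in another medium.

What gives me pause is the state of the cells when doxycycline arrives. A very brief spell in mTeSR1 would change little but leave them mid-adaptation, while a long spell lets them settle but makes them mTeSR1 cultures. Four passages puts you on the settled side. That medium contains albumin, lithium and other ingredients absent from E8, and it could shift how the cells respond to SOX17, which can promote endodermal as well as endothelial programmes. I can't say that conversion would fall, only that good growth wouldn't tell you.

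Would your protocol absorb such a shift? A long differentiation with sorting might, but you have five days, little else steering fate, and no purification. You need 85% from the whole well, and every unconverted cell goes into the RNA-seq. If the knockout converted differently in the new medium, a difference in cell mixture could look like an altered TNF-α response, despite the matched handling.

You could start on Monday and check by flow. But assuming four days per passage, you would learn the answer about three weeks in, and a miss would mean ordering and starting again. A proper pilot therefore takes longer than the ten days you hope to save, and £400 is small beside the sequencing.

I would place the order and thaw into E8, then confirm CD31 and CD34 on sister wells of both genotypes before sequencing. I'm moderately confident that this is the better trade, even though mTeSR1 might have worked.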